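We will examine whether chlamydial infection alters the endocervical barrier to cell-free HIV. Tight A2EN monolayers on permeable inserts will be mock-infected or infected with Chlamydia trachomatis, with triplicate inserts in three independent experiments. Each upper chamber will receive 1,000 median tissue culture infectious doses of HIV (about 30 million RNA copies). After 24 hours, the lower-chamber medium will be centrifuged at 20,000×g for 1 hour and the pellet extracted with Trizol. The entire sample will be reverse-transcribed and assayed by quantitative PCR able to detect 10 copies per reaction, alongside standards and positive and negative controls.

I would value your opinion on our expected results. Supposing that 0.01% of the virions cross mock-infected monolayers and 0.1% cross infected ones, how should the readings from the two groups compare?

Let's start with what reaches the lower chamber. From 30 million RNA copies, 0.01% gives us 3,000 copies and 0.1% gives us 30,000. In infectious units those are only 0.1 and 1 TCID50, which might make us fear a false negative. But PCR counts RNA from infectious and noninfectious particles alike, so we are 300 and 3,000 times above the detection limit.

Now suppose we got blank or misleading readings despite good standards. We would look at pelleting and extraction, because controls added at the PCR stage cannot see a lost, invisible pellet. An hour at 20,000×g is a workable way to pellet HIV from small volumes, and we are assaying the entire sample. Even at a pessimistic 10% overall recovery, we would have 300 and 3,000 copies. We would need to lose more than about 99.7% to push the mock samples below detection, which is unlikely. Similar fractional losses in both groups also preserve the ratio. Carrier during precipitation and a known virus spike taken through the spin would help keep recovery consistent and measurable.

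We should therefore expect both groups to be clearly positive, with the chlamydia-infected monolayers reading about tenfold higher, or roughly 3.3 cycles earlier at good amplification efficiency. The readings should be about 3,000 versus 30,000 copies before processing losses, and somewhat lower in practice. That would show greater passage of viral RNA, without by itself telling us how much remains infectious.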